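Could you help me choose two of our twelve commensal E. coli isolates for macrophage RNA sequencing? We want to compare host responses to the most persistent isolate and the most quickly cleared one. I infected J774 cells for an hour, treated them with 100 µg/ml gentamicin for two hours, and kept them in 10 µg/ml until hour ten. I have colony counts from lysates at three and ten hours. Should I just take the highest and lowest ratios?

Repeat the ranking without the 10 µg/ml gentamicin before paying for sequencing. Macrophages drink in medium, so over seven hours the drug can reach internalized bacteria. Your extremes could simply be the isolates most and least sensitive to gentamicin.

1. Follow each isolate's killing in culture medium, and choose the lowest dose that eliminates all twelve within two hours.
2. Infect for an hour, wash three times, and apply that dose for two hours.
3. Wash three more times and lyse the baseline wells. Give the others warm medium with no antibiotics, including penicillin and streptomycin.
4. Plate supernatants immediately, at intervals, and just before harvest.
5. At hour ten, inspect the cells, wash, lyse, and plate. Rank isolates by final count divided by baseline count.

E. coli grows quickly, so confirm that supernatant counts per well stay small beside lysate counts. If they do not, improve the kill and washes, change the medium periodically, or finish earlier.

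Choose your pair from the new ranking. There is no established correction factor for the old ratios.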